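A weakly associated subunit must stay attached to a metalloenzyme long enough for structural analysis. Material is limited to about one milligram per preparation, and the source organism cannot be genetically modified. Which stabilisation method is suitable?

I'd use mild chemical crosslinking in solution with BS3, followed by gel filtration, assuming the aim is cryo-EM. It needs no genetics, can be optimised with under 100 µg, and prevents dissociation on dilution.

1. Exchange into 25 mM HEPES pH 7.5 with 100 mM NaCl, avoiding Tris and other amines. Include any ligand known to favour binding, and work anaerobically if the metal centres require it. Crosslink at the earliest reasonably clean stage where the subunit is still present.
2. Set up 10 µL trials at about 1 mg/mL with 0, 0.25, 0.5, 1 and 2 mM BS3. Dissolve it immediately before use, because it hydrolyses.
3. Incubate for 30 minutes at room temperature or two hours on ice, then quench with 50 mM Tris for 15 minutes.
4. Check by SDS-PAGE and, ideally, mass photometry. Choose the lowest dose that retains the subunit without linking whole complexes together. Compare activity and the absorption spectrum with the untreated control.
5. Scale up about 300 µg at the same concentrations, run it on a 2.4 mL analytical sizing column to limit dilution, and freeze grids that day. Make untreated grids too, because crosslinking can favour one conformation.

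If BS3 fails to capture the subunit, try 0.025 to 0.1% glutaraldehyde for ten minutes on ice. If either reagent causes aggregation, use GraFix, running 100 to 200 µg through a 10 to 30% glycerol gradient containing 0 to 0.15% glutaraldehyde. Its drawbacks are that a very labile subunit may leave before fixation and that the glycerol must be removed before freezing.

If an anaerobic prep loses the subunit before you can crosslink, compare retention in a small portion purified in air, especially if chamber hydrogen is a substrate, since reduction may loosen some contacts. Air can damage the metal centres, so use that material only to study the interface.

Where the subunit is lost only on the grid, a graphene oxide or thin carbon support may be enough, and it needs much less protein. For crystallography, or if crosslinking disturbs the metal site, I'd instead add a three to fivefold excess of the free subunit. You can often express it in E. coli without modifying the source organism, provided it needs no complex cofactor.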